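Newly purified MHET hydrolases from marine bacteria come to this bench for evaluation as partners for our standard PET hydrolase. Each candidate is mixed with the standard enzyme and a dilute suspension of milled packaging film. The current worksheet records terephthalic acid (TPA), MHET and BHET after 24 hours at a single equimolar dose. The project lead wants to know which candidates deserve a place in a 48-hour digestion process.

Test each candidate at several doses through 48 hours before rejecting it. A free partner can hinder PET breakdown immediately, even at low doses, but clearing MHET helps only once enough would have accumulated to inhibit. The current worksheet could therefore discard a useful enzyme.

1. Keep PET hydrolase constant at process solids loading, with partner-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Equimolar dosing alone can overshoot the optimum.
2. Measure at 12, 24, 36 and 48 hours, extending while gaps are closing. A downward dose trend on day one can become an intermediate peak on day two.
3. Multiply combined TPA, MHET and BHET moles by 192.2 g/mol and divide by initial PET mass. This gives conversion, which can drop while the product becomes purer.
4. Divide by partner-free conversion at the matching hour, so that net interference appears as a value below one.
5. Rank candidates by their best 48-hour conversion and repeat the series independently. Experience elsewhere is inconsistent, so check the pattern for every pair.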